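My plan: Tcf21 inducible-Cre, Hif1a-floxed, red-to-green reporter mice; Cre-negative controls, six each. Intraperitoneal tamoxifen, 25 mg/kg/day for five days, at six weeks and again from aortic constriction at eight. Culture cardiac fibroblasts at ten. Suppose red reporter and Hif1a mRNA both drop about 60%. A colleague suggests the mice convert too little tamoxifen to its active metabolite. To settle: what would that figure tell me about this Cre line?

I'd start with what could make both measurements agree and still mislead me. Poor tamoxifen activation would lower recombination at both loci, and Cre-negative controls couldn't reveal it. But mice readily make 4-hydroxytamoxifen, and a 60% drop shows that plenty reached the cells. The dose is modest and may not saturate the system, although two courses help. I see no reason to invoke a metabolic defect.

The shared step that I'd examine more closely is the culture. Cells that never expressed Tcf21 would dilute both drops, and unequal growth of deleted and undeleted cells, after constriction or in the dish, could shift both together. For true recombination of 90% to read as 60%, about a third of the culture would have to be untargeted cells. That is more than I'd expect in a decent early-passage fibroblast preparation, though a smaller bias is plausible. I'd keep culture brief and count green cells among those positive for PDGFRα.

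I'd take the figure to mean that the line works and gives substantial but partial recombination, in roughly 60% of the recovered fibroblasts under this regimen. The matching Hif1a drop suggests that the reporter tracks deletion reasonably well, so I'd treat the cultures as a mosaic knockout. It doesn't establish the line's maximum efficiency or point to poor tamoxifen conversion. If I needed more deletion, I'd try a higher dose and score freshly isolated cells.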